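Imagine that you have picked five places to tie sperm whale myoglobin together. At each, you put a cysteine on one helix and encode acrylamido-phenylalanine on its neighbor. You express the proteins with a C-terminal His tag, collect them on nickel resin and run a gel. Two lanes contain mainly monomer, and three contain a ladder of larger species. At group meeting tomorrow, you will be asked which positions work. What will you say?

You should say that you cannot tell yet. With this electrophile, and its chloroacetamide and vinylsulfonamide relatives, tagged protein from a nickel column can form ladders even when the position is excellent. Perhaps the histidines attack the electrophile, or perhaps the resin crowds the chains together. Nobody knows, and the evidence is slim, so keep those samples for comparison.

Your next move is to leave all five positions alone and put a TAA stop ahead of the tag. Break the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0. Myoglobin is positively charged there, so catch it on SP Sepharose and ramp the salt to 500 mM, leaving out fractions with truncated protein. Then give it a night at pH 8.5 to encourage closure, and return it to pH 7.0.

Now read your gel. A long-range staple runs ahead of the parent. Acrylamide stapling changes no mass, so add iodoacetamide, which makes open cysteines 57 Da heavier. Finally, measure melting temperature, heme content and activity, because a closed staple need not be a useful one.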